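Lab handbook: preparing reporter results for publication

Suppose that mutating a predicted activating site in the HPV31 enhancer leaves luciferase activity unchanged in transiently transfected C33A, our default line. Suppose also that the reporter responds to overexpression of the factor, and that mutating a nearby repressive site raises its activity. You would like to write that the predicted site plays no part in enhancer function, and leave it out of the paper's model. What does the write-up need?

1. Repeat the wild-type and mutant comparison in a second cell type, alongside C33A, before drafting the conclusion. An unchanged signal in one line cannot show that a site is inactive. For an activating C/EBPβ site in HPV18 and HPV33, mutation leaves about a quarter of the activity in HeLa but all or most of it in C33A.

2. Choose comparison cells in which mutating a known activating site for your factor lowers activity, if possible. HeLa is a sensible candidate for C/EBPβ, though an HPV31 site will not necessarily share the pattern or its size. Add primary keratinocytes if you can, as they are the virus's natural host cells.

3. Include a known activating-site mutant and its wild-type partner, if we have them. This pair shows whether each culture can register the loss of such a site.

4. Run about three independent transfections with the cell types in parallel. Outcomes differ among labs, so verify how our stocks behave.

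5. Normalize the readings and express mutant as a fraction of wild type within each cell type. Raw signals also reflect transfection efficiency and overall enhancer activity, which vary between lines. Use these fractions to decide how many further replicates you need.

6. Do not cite the overexpression or repressive-site results as proof that C33A was adequate. In C33A, the LAP form of C/EBPβ stimulates the HPV33 promoter and a repressive-site mutation raises its activity, while loss of the activating site goes almost unnoticed.

7. Match the wording to the outcome, because the model will be built on it. If C33A shows a drop on repetition, keep that line and report the effect you measure. If no cell type does, write that no effect was detected in the cells tested, name them, and state how the control behaved. If only the comparison cells show a drop, quantify it there and put the site in the model as dependent on cell type.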